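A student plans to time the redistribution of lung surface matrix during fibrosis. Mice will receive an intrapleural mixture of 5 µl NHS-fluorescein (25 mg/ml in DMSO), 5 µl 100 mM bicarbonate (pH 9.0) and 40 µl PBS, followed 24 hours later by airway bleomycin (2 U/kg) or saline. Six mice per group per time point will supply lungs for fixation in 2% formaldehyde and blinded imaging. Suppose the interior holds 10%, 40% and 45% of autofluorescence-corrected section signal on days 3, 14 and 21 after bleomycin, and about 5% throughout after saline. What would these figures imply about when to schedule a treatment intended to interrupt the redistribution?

NHS labelling comes from work on purified proteins, where the target is known and excess dye is removed. A pleural cavity offers neither condition, so free dye or labelled soluble protein could seep inward and resemble moving matrix. However, the ester reacts or hydrolyses within minutes to hours, leaving essentially none to label deep tissue when bleomycin arrives a day later. The saline lungs also put injury-independent leakage at about 5%, with no upward drift. Bleomycin could increase permeability, but much of the soluble label should already be draining away, and leakage of a shrinking pool is a poor explanation for a signal that rises mainly after day 3 and persists to day 21.

Because the readout is a proportion, loss of surface label could also raise the interior share without anything moving. To go from 5% to 40% that way, the surface would have to lose about 92% of its signal while the interior lost none. That is unlikely, and would be obvious from absolute intensities in the same images.

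The figures therefore support an injury-driven redistribution that is mostly complete by two weeks. The excess over saline is 5, 35 and 40 percentage points, so about an eighth of the day 21 change has occurred by day 3, three quarters occurs between days 3 and 14, and only an eighth follows. I would start treatment by day 3, or at bleomycin dosing to cover the earliest movement, and maintain it through day 14, assessing lungs on day 14 or 21. Starting on day 14 would mainly test reversal, with little movement left to interrupt. If the student needs a shorter course, samples around days 7 and 10 would locate the fastest phase.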